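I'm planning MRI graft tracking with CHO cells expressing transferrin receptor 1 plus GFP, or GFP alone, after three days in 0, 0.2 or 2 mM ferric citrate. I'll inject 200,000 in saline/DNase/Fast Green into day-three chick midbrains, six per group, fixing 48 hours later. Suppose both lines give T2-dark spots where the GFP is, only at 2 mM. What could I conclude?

Cells darken a T2-weighted image when they store enough iron, mainly in ferritin, to speed the relaxation of nearby water. Transferrin receptor can increase uptake of transferrin-bound iron, but ferric citrate at millimolar concentrations also loads cells through routes that do not need the receptor. Your GFP-only line reveals how much contrast that loading gives by itself.

Iron is dark whether or not it is inside a living cell, so I would consider carryover from the medium or deposits left by dead cells. To mislead you about graft position, however, these would have to produce spots where there are no surviving cells. Soluble iron in a tiny injection has 48 hours to disperse in a rapidly growing embryo, and dead cells lose soluble GFP once their membranes fail. Your spots coincide with GFP, which independently places cells that were intact at fixation at those sites. Some iron in nearby debris would not change that localization.

You could therefore conclude that three days of preloading in 2 mM ferric citrate makes these grafts detectable by MRI, in the correct position, in embryos fixed 48 hours after injection, whereas 0 and 0.2 mM are insufficient under your imaging conditions. Because both lines appear at the same dose, receptor overexpression is unnecessary for that contrast and gives no evident detection advantage at the doses tested. You would have a working method of short-term graft localization by iron prelabeling.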